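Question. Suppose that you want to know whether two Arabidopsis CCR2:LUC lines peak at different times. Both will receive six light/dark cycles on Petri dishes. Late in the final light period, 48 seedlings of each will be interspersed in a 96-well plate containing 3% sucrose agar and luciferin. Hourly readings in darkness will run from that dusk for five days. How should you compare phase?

Model answer. The material changes vessels before measurement, which raises the question of a holding period. Conditions during a wait can leave a physiological mark that persists into the test. In Arabidopsis, extra light/dark cycles in wells weaken later rhythms, increase failed fits and delay phase by around an hour per cycle, so a line held longer could falsely seem late.

That requires cycles between loading and recording, and this plan contains none. Entrainment finishes on the dishes, and both lines enter darkness within hours of transfer.

The standard analysis is therefore appropriate. Fit every trace over the same window of at least three cycles, take phase from the second circadian peak, and report the difference between lines with its confidence interval.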